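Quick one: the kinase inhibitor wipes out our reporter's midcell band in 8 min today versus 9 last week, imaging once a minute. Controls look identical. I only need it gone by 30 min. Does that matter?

No, that doesn't matter. Eight versus nine minutes is a single frame, so a small difference in when you added the drug or started imaging could explain it. Your controls match, and you have over 20 minutes to spare either way.

Keep the same dose and your 30 minute time point, and record the band as disappearing in about 8 to 9 minutes.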